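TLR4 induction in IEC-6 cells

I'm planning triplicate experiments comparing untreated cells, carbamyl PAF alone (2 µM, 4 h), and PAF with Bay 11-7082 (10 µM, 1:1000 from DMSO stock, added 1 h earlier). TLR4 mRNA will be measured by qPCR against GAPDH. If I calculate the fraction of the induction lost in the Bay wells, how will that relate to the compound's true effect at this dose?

Our readout is TLR4 transcript relative to GAPDH in the cells still attached, so let's ask what could lower that ratio if Bay did nothing to the induction.

Only the Bay wells receive DMSO, but 1:1000 is 0.1%. To mislead us, that would have to remove a substantial share of the response within five hours. Epithelial cells generally tolerate it with little change, so with an inactive compound we would expect these wells to read much like PAF alone. Matching the solvent is easy, though unlikely to shift the answer.

Bay could also lower basal TLR4 or injure the cells. Simple cell loss cancels in the ratio, and GAPDH message is fairly stable over this interval. As a rough illustration, a 20% fall in the basal contribution would add only seven percentage points to the apparent inhibition of a fourfold induction. We would worry mainly if induction were weak, cells detached or the Bay wells fell below untreated.

The fraction lost should therefore approximate the compound's true effect at 10 µM. We calculate it from linear fold changes as (PAF minus PAF with Bay) divided by (PAF minus untreated). Assigning that effect specifically to NF-κB is a separate claim, since Bay has other targets.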